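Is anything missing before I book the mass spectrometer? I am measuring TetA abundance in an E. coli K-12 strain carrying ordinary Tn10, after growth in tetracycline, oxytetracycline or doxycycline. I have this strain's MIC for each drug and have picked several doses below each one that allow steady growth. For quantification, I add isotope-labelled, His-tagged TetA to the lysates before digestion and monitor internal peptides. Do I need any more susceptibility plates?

No, you can book it. Extra plates are needed when cells depend on a tagged protein for resistance, since tagging may impair protection unevenly even among close analogues. That calls for testing parent, tagged and knockout strains on each drug. Your tagged TetA enters after lysis, so it cannot affect how the cultures grew or responded. They used the native pump, and you measured their own MICs. Keep your doses, include untreated cultures and biological replicates, and compare light-to-heavy peptide ratios normalised to total protein.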